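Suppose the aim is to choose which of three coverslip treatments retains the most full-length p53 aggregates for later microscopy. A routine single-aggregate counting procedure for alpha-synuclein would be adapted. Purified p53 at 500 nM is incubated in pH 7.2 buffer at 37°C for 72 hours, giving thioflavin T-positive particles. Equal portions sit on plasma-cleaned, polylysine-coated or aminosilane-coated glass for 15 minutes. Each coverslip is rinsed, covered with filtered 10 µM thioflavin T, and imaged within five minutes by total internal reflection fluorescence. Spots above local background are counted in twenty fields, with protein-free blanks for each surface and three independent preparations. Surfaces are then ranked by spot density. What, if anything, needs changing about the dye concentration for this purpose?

I need spot density to follow the number of aggregates retained, so the dye has to reveal them comparably on all three surfaces. Is 10 µM enough? It is twenty times the p53 concentration even before rinsing removes unbound protein, so depletion should be negligible. p53 may stain more weakly than alpha-synuclein, but these particles are already known to be thioflavin T-positive, and missing the same fraction everywhere would preserve the ranking. The dye diffuses tens of micrometres in seconds, so delivery is not limiting either.

Could it be too much? Absorption across an evanescent field about 100 nm deep is trivial. Dye particles or fluorescent specks in a coating could pass for aggregates, but filtration reduces the former, and each surface's blank would reveal both.

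If one surface really retains the most, I expect it to give the most spots above its blank in all three preparations. Could I get that result with equal retention? Thioflavin T is cationic and brightens when immobilised. Plasma-cleaned glass is negatively charged, whereas both amine coatings are positive, so the bare glass may adsorb more dye and have a brighter, noisier background. Dim aggregates could then fall below the local threshold there while being counted on the coatings. That would repeat across preparations, and subtracting blank counts would not restore the missed spots.

I don't know that this effect is large enough to matter, but would changing the concentration prevent it? Less dye would lower the background while possibly dimming the aggregates, and more could do the reverse. Using a different concentration on each surface would make the staining itself unequal. None of these is a clear improvement. The planned images, however, already contain what I need, because they record both background noise and spot brightness. A lead caused by visibility should vanish among spots bright enough to be detected on every surface, whereas a general advantage in retention should persist.

I would keep the filtered thioflavin T at 10 µM on all three surfaces. My one precaution is to rank them using a common cutoff for background-subtracted spot brightness, set high enough to work on the noisiest surface.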